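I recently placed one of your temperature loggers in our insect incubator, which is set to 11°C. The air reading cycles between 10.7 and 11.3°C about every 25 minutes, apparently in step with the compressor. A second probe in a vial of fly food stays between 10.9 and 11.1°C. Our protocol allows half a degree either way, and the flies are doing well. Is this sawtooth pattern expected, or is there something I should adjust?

Yes, that sawtooth is expected, and there is nothing to adjust. The air cools while the compressor runs and warms while it rests, and a 25 minute cycle is ordinary. Your air readings are within 0.3°C of the set point, comfortably inside the protocol's limit. The food changes temperature more slowly, so its 10.9 to 11.1°C is a better guide to conditions in the vials.

Keep logging every minute or two to capture the cycle, and save this trace as a baseline. If you use alarms, base them on the food probe with a delay of about 15 minutes so that opening the door doesn't trigger them.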